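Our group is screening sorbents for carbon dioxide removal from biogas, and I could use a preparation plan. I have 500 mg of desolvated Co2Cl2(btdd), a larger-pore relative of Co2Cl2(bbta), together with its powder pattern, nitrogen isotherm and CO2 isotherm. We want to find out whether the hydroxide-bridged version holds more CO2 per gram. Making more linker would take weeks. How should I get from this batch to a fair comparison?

Borrow the weak-base exchange used for Co2Cl2(bbta), but try it on a small portion first. With that framework, the published KOH procedure can give considerable Co(OH)2 as well as product, probably because strong base extracts cobalt. Yours could be similarly vulnerable. A sample that is one-fifth nonporous impurity loses about a fifth of its apparent capacity, which might make you discard a good sorbent.

Support for ammonia is thin, and labs have had mixed outcomes even with bbta, so let your own checks decide.

1. Put 50 mg in 50 mL of 1 M aqueous ammonia for 24 hours at room temperature. This has over 200 times less free hydroxide than 1 M KOH, yet replaces what the exchange consumes.
2. Filter, then give it a second and a third soak in fresh solution. The weak base, large volume and renewals are the essential features.
3. Save the filtrates. Ammonia can dissolve metals as ammine complexes, so analyze for cobalt if you notice color or loss of solid.
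4. Transfer the powder to water for three days, renewing it each day and continuing while it tests basic.
5. Rinse with methanol and activate under vacuum. The bbta material takes 12 hours at 160 °C, but confirm that yours tolerates this. Handle it under nitrogen afterward.
6. Determine residual chlorine, and soak again if an appreciable amount persists.
7. Compare diffraction with the parent, watching for Co(OH)2 around 19°, 32.5° and 38° 2θ with Cu Kα radiation. Fluorescence can mask small peaks, and amorphous solids will escape detection.
8. Check CHN values against those calculated for Co2(OH)2(btdd), look for an O–H stretch, and confirm that porosity survives. Numerical benchmarks for bbta will not transfer.

If the portion is both exchanged and pure, treat the remaining 450 mg with 450 mL per soak and repeat the checks. Then measure CO2 uptake under the conditions you used for the chloride.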